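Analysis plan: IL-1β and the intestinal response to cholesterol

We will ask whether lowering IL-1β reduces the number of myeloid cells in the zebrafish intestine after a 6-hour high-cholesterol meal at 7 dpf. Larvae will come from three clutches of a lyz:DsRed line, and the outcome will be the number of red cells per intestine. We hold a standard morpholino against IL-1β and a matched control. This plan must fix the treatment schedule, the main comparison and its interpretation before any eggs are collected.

Treatment. Siblings will be randomized at 6 dpf to water containing 20 µM IL-1β morpholino or 20 µM control oligo. After 24 hours, each group will be split between the high-cholesterol meal and a control diet, with its oligo still present for all 6 hours.

Rationale. Ordinary morpholino in the water acts in the larval gut, and soaking in an IL-1β oligo prevents the myeloid accumulation that follows this meal. No carrier or gavage is required. We will not inject eggs, because that dose would be fading by the day of feeding and could leave the response intact for that reason alone.

Comparison. Cells will be counted on coded images. Within each clutch, we will calculate the high-cholesterol mean minus the control-diet mean for each oligo, then compare those two increases.

Interpretation. Since soaking gives only partial knockdown, similar increases will not be taken to show that IL-1β is unnecessary. A consistently smaller increase with the targeting oligo will be reported as evidence that IL-1β contributes to the response.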